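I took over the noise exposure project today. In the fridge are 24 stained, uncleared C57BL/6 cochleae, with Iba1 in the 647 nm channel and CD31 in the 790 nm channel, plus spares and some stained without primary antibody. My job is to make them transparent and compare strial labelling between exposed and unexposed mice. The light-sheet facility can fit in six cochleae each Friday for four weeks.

The last six will wait about three weeks longer than the first, and that should decide my medium. My dyes would probably last in dibenzyl ether (DBE), but after a week or two the stria acquires its own glow in both my channels, most reliably at 790 nm. It keeps growing and can overwhelm the stain. Pigment fades meanwhile, so the worst samples would look the clearest. Shuffling the order would only spread the error, and adjacent tissue cannot supply the right background to subtract.

Ethyl cinnamate (ECi) keeps signal and background steady for several weeks, so I prefer it. It leaves more pigment, so I'll first confirm on a spare that both strial markers are visible.

I'll trim excess bone and vessels, then embed in 1% low-melt agarose with the modiolus perpendicular to the optical path. Next come 20, 40, 60, 80 and 100% ethanol for an hour each, fresh 100% overnight, and ECi at least overnight. The tubes will stay dark at room temperature. I won't rock or shake anything, because the organ of Corti can rupture. Occasional inversion during dehydration is enough.

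If pigment hides my markers, I'll use DBE in weekly batches, dehydrating only Friday's samples each Tuesday. After ethanol, they get two parts dichloromethane to one part ethanol for three hours, two 15-minute changes of pure dichloromethane, and about a day in DBE. I must image within the week, allowing at least an hour's equilibration if the chamber holds ECi. The others can wait dark at 4 °C in PBS with azide. That hold is untested, as is long ECi storage after DBE.

The no-primary ears will follow the same schedule. These timings are qualitative and come from one pigmented strain, so I'll plot each region's intensity against days stored, channel by channel. Any climb in control strial signal marks my limit.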